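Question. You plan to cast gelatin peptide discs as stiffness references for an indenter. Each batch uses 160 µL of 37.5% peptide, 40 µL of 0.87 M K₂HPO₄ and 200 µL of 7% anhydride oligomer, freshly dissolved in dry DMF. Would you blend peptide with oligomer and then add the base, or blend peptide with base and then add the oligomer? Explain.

Model answer. Hydrolysis of the anhydride in storage is the obvious concern, but a fresh stock in dry solvent disposes of it.

The routes differ in whether a concentrated solution must disperse while a network is forming. Wherever such a stock enters, its local concentration briefly far exceeds the intended one, and a material that sets during that interval keeps the irregularities.

Here the phosphate throws down a white precipitate on meeting the peptide, probably by salting out. Added last, it would leave that solid to dissolve during cross-linking. This order is untested, but combining all three at once gives soft, uneven gels, and the same risk applies. Variation across such a reference could be blamed on the indenter.

Choose the second route, because the precipitate redissolves if given the chance. Mix the 40 µL of phosphate thoroughly into the peptide for at least 30 s, continuing until completely clear. Only then add the 200 µL of oligomer, vortex for 5 s and fill the mould promptly.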